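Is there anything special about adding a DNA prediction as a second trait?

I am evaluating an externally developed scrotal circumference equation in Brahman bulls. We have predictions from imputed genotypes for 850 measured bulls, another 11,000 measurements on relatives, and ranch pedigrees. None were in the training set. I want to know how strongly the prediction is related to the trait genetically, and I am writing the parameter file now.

Best answer: Yes. Estimate the prediction's residual variance, plus its residual covariance with circumference, since your bulls have both records. Zeroing them is tempting because marker sums are theoretically fully heritable, yet faulty imputation and pedigrees can leave heritability below one half.

Use bivariate REML with unstructured genetic and residual matrices, and report the genetic correlation alongside the prediction's heritability and standard errors. Forcing noise into the genetic term should depress that correlation, and dropping a positive residual covariance should exaggerate it. Those directions come from theory, so compare a constrained run yourself.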